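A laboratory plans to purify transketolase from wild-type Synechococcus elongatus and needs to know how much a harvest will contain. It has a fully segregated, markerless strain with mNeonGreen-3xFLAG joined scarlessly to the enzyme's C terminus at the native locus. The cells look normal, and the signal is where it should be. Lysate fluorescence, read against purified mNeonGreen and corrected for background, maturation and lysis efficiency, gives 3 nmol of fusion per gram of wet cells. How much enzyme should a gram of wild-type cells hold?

Follow the chain from gene to signal. Let W be the amount of enzyme in a gram of wild-type cells. At steady state, W = s/k, where s is the synthesis rate and k is the rate constant for removal by degradation and growth.

The fusion has a different transcript and a different polypeptide, so it has its own rates, s′ and k′, even under the native promoter. Its amount is T = s′/k′ = rW, where r is the tagged-to-wild-type ratio.

If a fraction e is extracted, a fraction m is fluorescent, and each nanomole of mature fluorophore gives signal b, the net fluorescence is

F = b × m × e × r × W.

The laboratory has divided out b, m and e. Its 3 nmol is therefore rW, and reporting that as the wild-type content silently sets r to 1. Better calibration cannot help, because r describes a real difference in protein content. Nor can correlation with published abundances, since multiplying every value by one factor leaves a correlation unchanged.

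With this organism and C-terminal tag, expect to lose about half, even for a core metabolic enzyme. Thus

W = T/r ≈ 3/0.5 = 6 nmol per gram.

Plan on about 6 nmol before purification losses. The default rests on few proteins, and its cause is unsettled, so this enzyme could lose more or nothing at all. To replace it with a measurement, proceed as follows.

1. Grow about four cultures of each strain side by side.
2. Analyze whole-cell lysates by mass spectrometry, using native peptides common to both forms.
3. Normalize to the bulk proteome, because binding partners can fall along with the fusion.
4. Divide tagged by wild-type abundance to obtain r, and recalculate W.
5. Check by western blot for free fluorophore, which would inflate T.
6. Compare W, as a ratio, with any absolute measurement from similarly grown untagged cells.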